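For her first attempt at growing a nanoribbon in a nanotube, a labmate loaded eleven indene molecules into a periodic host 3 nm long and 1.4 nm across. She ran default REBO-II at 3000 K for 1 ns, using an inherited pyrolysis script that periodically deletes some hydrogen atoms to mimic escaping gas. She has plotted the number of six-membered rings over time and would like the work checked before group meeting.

Keep every hydrogen in the box, and loosen the C–H bond just enough for some to come off. Deletion clears the way for fusion, but it also takes away the atoms that terminate a flat ribbon, encouraging cages and incipient inner tubes. Simply disabling it is insufficient, because default bonds are too strong for fusion on this timescale.

She should set the decay exponent β of the C–H attraction to 1.54 Å⁻¹ instead of 1.4344, making the bond worth about 3.8 eV, and leave the other parameters alone. She should then try every hundredth from 1.50 to 1.57, as only two or three settings may work.

Her ring plot needs two companions, since a closing shell also gains hexagons. One is the mean guest distance from the best-fit plane, ideally about 0.6–0.8 Å after minimization. The other is bound hydrogen per guest carbon, ideally near 0.3. She should decrease β for bare, curved products and increase it for lingering hydrogen-rich fragments. Whether packing changes the answer is unknown, so she should check several.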